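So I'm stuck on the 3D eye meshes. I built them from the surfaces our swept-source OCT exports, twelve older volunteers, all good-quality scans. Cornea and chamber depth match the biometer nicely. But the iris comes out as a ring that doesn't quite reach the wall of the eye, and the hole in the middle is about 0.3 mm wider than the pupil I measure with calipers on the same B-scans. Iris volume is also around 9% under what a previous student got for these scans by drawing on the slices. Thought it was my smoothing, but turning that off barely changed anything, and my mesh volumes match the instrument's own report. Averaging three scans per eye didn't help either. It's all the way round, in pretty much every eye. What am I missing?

Most likely, the instrument's automatic segmentation clips the iris at both ends, and your mesh faithfully reproduces it. This happens even on good scans, because pigment dims the root and the pupil margin blends into the lens. The report uses the same boundaries, so matching it only validates your meshing, and averaging can't remove an error that recurs in every scan.

The quickest test is to overlay the raw exported points and the student's tracings on a few B-scans, all with the same refraction correction. Then see which of these fits:

- If the points stop short of visible tissue, it's segmentation. Extend the iris to the ciliary body junction, the pupil margin and the outer border of the posterior pigment epithelium. Correct the outlines in the instrument software and re-export, or edit them in 3D Slicer.
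- If the outer edge ends at a consistent line near the scleral spur, the software is probably excluding the root by definition. Check the spur marks, ask the manufacturer about the cutoff, and use the same one for both methods.
- If the front surface reaches the edges but the back doesn't, the volume may be closed only where both exist. Trace the missing back surface and join the two at the true margin.

Look hardest at the root. Losing 0.15 mm around the pupil costs only about 0.5 µL, whereas 0.2 mm at the root costs roughly 3 µL, which is most of your 9%. If the ends don't explain the deficit, compare the posterior boundaries, where 30 µm is worth a similar amount. Also check the anterior lens surface and the angle recess, which software can place too far back, on the ciliary body.

I'd correct 16 evenly spaced slices in two eyes, interpolate the corrections around the ring, and check pupil diameter and volume before doing all twelve. The iris should grow while chamber volume barely changes, so recheck your tracing if it shifts by more than a few percent. Save the originals, have a second reader check your outlines, and remember that the student's tracing is also an estimate.

Where the root isn't visible, extend it to the wall by a stated rule and report that volume separately, rather than stretching the whole mesh. If its true shape matters, ultrasound biomicroscopy on a few eyes is the fallback.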